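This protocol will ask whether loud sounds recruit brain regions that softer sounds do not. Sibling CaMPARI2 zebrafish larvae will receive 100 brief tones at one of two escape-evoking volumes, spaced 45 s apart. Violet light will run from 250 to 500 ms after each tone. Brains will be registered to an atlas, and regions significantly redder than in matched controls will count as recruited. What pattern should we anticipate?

**Comments**

The design turns an early glimpse of a response into a verdict of present or absent. Where a readout builds more slowly than the process behind it, an early glimpse understates the response. Large signals may survive that loss while small ones drop below the threshold.

Suppose that both volumes engage the same regions, with softer tones driving them less. Premature illumination could leave some detectable only in the loud group. You would see an apparently loud-specific circuit where there is only a difference of degree.

Although escapes end within 200 ms, CaMPARI2 can record them best when light begins about 500-750 ms after the sound, by which time yours is off. Beginning at 250 ms can weaken labeling and increase its spread, probably because of the time needed for calcium to rise and the indicator to become convertible. The evidence across laboratories is mixed, so establish the delay on your own rig.

1. Using the softer tone, compare 250-ms pulses starting at 250, 500, 750 and 1,000 ms, with roughly ten fish per onset.
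2. Choose the onset that strongly and reliably marks auditory regions specified beforehand.
3. Apply it at both volumes, each with controls whose pulses finish as the tone begins.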